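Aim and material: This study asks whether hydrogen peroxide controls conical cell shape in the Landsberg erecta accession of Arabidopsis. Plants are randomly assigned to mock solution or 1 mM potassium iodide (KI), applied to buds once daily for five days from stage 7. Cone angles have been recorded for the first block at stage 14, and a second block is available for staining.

The dosing is repeated, which can elevate petal superoxide while depleting H2O2. Verifying peroxide loss alone would therefore leave any angle difference ambiguous. We will stain sibling petals with either dihydroethidium (DHE, for superoxide) or CM-H2DCFDA (for H2O2), fixing DHE gain on KI samples to prevent saturation. Each endpoint will be the background-corrected KI/mock intensity ratio, predicted to exceed one for DHE and fall below one for CM-H2DCFDA. Because evidence across laboratories is inconsistent, tests will be two-sided. If both predictions hold, we will not ascribe shape changes solely to H2O2 depletion.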